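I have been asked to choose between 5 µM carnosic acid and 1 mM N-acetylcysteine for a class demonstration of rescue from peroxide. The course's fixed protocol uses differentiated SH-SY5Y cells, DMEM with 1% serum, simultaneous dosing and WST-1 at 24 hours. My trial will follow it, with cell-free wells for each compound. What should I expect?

Antioxidants might react with the dye, but the cell-free wells will expose that. Then there is the contest between unlike compounds under one condition, which favours whichever is more at home there. This DMEM recipe can hide carnosic acid protection that appears, without pretreatment, in cells moved a day earlier to Neurobasal-A with antioxidant-free B27. N-acetylcysteine protects in either.

That would mislead me only if I carried the ranking into other conditions. The class must use exactly the medium I am testing, so rescue elsewhere cannot change my choice. I expect protection from N-acetylcysteine and little or none from carnosic acid. I'll run the trial as written and choose whichever works in DMEM.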